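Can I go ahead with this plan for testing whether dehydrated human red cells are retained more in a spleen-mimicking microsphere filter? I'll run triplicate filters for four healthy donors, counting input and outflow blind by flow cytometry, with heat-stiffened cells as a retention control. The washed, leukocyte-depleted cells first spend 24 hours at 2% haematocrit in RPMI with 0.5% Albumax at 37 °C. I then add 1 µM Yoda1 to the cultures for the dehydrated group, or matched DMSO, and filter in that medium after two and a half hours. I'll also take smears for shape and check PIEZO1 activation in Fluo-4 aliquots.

A day in RPMI could tire red cells, but at 2% haematocrit with leukocytes removed there is ample glucose, and both arms share the incubation. DMSO is matched too. Albumax can bind a hydrophobic compound like Yoda1, so the free dose may be well below 1 µM, although Fluo-4 in the same medium would reveal a complete failure to activate.

What else does Yoda1 do once it works? Opening PIEZO1 admits calcium, which opens the Gardos channel and drives out potassium, chloride and water. RPMI's roughly 0.4 mM calcium can support that. But PIEZO1 also admits sodium, which offsets potassium loss, so I can't assume how much shrinkage there will be at two and a half hours. Meanwhile, raised calcium can cause echinocytosis, alter the membrane skeleton and expose phosphatidylserine. The cells enter the filter still bathed in agonist, and could lodge among the beads because they are spiculated, stiff or sticky, even at normal volume.

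Would the planned readouts separate these explanations? Fluo-4 reports calcium, which rises in either case. Smears show shape, but a crenated cell has not necessarily lost water. Heated cells prove that the filter retains rigid cells, and blinded triplicates make the difference trustworthy without identifying its cause. Everything could therefore look convincing without dehydration being responsible.

I would make two additions before running all four donors. First, I'd measure mean cell haemoglobin concentration, from haemoglobin and spun haematocrit on an aliquot concentrated in its own medium, at the intended filtration time. If it rises clearly over DMSO, I'd keep the conditions, and otherwise I'd adjust dose or timing until it does. Second, I'd filter a Yoda1 arm pretreated with the Gardos blocker senicapoc, which preserves calcium entry, using that same measurement to confirm that shrinkage is prevented. If retention falls back towards the DMSO level, dehydration is the likely cause. Whatever excess persists I would attribute to Yoda1's other effects.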